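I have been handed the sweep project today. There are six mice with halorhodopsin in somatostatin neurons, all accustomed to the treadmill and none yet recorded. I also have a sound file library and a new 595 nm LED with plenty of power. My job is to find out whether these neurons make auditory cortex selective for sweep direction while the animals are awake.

My instinct is to find the most complete silencing available. But inhibition stabilizes the recurrent activity I want to study. If I remove too much, I could lose sound responses and leave the cortex permanently bursty. Even a quick bright test might spoil both halves of my interleaved comparison and make these cells seem irrelevant.

So I will record spontaneous activity and reference sounds first. Then I will creep upward with brief pulses in silence and stay at the first clear rise in firing. That might be around 1–3 mW/mm², but each mouse's spikes must decide, because brightness is a poor guide to suppression. I want 100 × (on − off)/off to fall around 25–100%.

I will interleave sweeps at 5–40 octaves/s, subtract each condition's own baseline, zero any negatives, and compare |up − down|/(up + down), expecting only a partial drop.

No threshold for lasting disruption is established, and labs' findings are mixed. I will therefore check unlit rates, bursts, and sound responses against my reference after calibration and before finishing. If they stay changed, I cannot trust a null.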